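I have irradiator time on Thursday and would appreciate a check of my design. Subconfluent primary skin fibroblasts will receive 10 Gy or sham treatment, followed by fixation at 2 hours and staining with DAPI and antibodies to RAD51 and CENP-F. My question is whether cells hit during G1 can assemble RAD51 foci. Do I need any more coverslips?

Double them, so that both treatments get a nocodazole arm and a vehicle arm. Cells hit in G2 or mitosis may divide within those 2 hours, even after 10 Gy. Their damaged daughters look like any other G1 cell, and brief EdU labeling misses them.

Apply 50 ng/mL nocodazole from 1 hour before irradiation right up to fixation. Verify that shams collect mitoses without anaphases or telophases, and that irradiated S/G2 cells still form foci.

Calibrate your CENP-F cutoff against EdU to remove early S cells, and omit borderline, mitotic and 4N nuclei. Measure the RAD51-positive fraction in about 200 G1 nuclei per arm, in each of three experiments, and subtract each arm's own sham. Include an RPA stain for resection.

Signal that survives the block supports G1 recruitment, though not completed repair. Signal that is lost was probably carried through division, and a partial loss suggests both. This effect has been little tested across cell lines, so your own comparison must show its size.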